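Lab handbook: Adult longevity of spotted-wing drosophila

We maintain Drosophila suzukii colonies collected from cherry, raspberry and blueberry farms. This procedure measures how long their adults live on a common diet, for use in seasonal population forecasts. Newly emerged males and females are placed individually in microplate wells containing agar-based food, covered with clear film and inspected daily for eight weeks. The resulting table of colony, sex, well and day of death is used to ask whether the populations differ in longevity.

1. **Give every fly a fresh plate every 2–3 days.** Book Mondays, Wednesdays and Fridays for the whole run. A week's food supply does not make a well habitable for a week, because moisture condenses under the film and the merging droplets appear to kill flies. A colony that copes poorly would be wrongly entered in the forecast as short-lived. If the workload is too high, run fewer plates.

2. **Use the 96-well format with about 170 µL of food per well.** Larger wells are no substitute for transfers. They are usually chosen to slow drying, which seems the lesser hazard, and they may worsen survival late in life.

3. **Seal only when the food is cool and its surface is dry.** Warm food fogs the film from the outset.

4. **Cut a cross above each well and aspirate flies through it.** This avoids repeated anesthesia. Put each fly in the matching well of the new plate to preserve its identity.

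5. **Run circulating fans and light the shelves evenly.** Water tends to collect on whichever surfaces are coolest.

6. **Log droplets at every change, and mark corpses that are wet or stuck.** These notes help separate accidents from old age.

7. **Tabulate mortality by plate age.** For each day since transfer, divide deaths by the number alive at the start of that day. A recurring rise that resets in fresh plates points to the housing. Be equally wary of colony differences that narrow when changes are more frequent.

8. **Pilot before relaxing the schedule.** These precautions come from limited evidence in male D. melanogaster. Water is not a proven cause, and frequent changes may not restore full lifespan. Compare weekly changes, 2–3 day changes and ordinary vials, with replicates of every colony and sex, for all eight weeks so that old flies are included. Give all groups the interval that the most sensitive one needs.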